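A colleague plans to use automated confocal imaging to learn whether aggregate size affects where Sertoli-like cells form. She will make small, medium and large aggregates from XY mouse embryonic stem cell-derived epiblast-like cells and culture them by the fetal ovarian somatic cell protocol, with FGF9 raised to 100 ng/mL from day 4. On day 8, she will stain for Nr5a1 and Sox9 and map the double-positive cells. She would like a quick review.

The imaging is reasonable, but the medium will leave her little to map. Under this protocol, XY cells adopt a female-like identity, and 100 ng/mL FGF9 performs much like 2 ng/mL. Nearly empty images could wrongly suggest that size is irrelevant.

She should preserve the early WNT activation that induces Nr5a1, using 14 μM CHIR99021 over the first two days. On day 4 after aggregation, she should switch to 20 μM IWR1 with BMP4 at 20 ng/mL and FGF9 back at 2 ng/mL. Each size needs a matching vehicle group. This WNT inhibitor produces Sertoli-like cells, though their ability to support haploid germ cell production in cultured testes has been verified in no more than one reporter line.

Her staining panel also needs Amh and Foxl2, scored within Nr5a1-positive cells. A microscope, like a cytometer, can overcount Sertoli cells from Nr5a1 and Sox9 alone, because a related Pax8-positive lineage expresses both.

She should revise the medium and compare sizes once day 8 images show more double-positive cells, stronger Amh and weaker Foxl2 than vehicle.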